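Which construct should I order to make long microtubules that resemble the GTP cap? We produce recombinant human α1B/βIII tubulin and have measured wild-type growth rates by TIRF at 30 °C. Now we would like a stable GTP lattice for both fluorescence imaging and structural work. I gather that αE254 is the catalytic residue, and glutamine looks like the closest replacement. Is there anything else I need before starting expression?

Order both αE254Q and αE254N, and expect to use mostly N. Chemical similarity misleads here. By itself, Q elongates roughly one and a half times too fast, nucleates excessively and makes curved tubes with half the expansion of the best mimic. N alone is sluggish and gives bright and dim EB3 stretches. Combining them probably breaks up the repetition of either defect.

Try 20% Q and 80% N at 10 µM overall, with 1 mM GTP. Refine this on seeds with about 40 nM fluorescent EB3, running a 5–30% Q series plus the unmixed mutants and wild type. Fit the speeds to a saturating exponential and keep the ratio that reproduces wild-type growth with straight, evenly bright filaments.

Then challenge your choice. You want kon near 4 per µM per second, normal nucleation and stiffness, and mainly 13 protofilaments without glycerol. Mass spectrometry will tell you what actually polymerized. Unsymmetrized maps without EB3 should show a rise around 83.2 Å, which remains a mimic-based estimate of the real cap.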